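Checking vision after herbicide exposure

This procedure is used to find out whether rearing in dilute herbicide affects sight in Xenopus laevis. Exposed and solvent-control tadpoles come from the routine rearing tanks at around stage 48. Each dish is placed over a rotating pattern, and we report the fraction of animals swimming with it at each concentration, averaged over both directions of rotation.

1. End feeding for all groups 24 hours before testing. Full tadpoles often stay still, which can be mistaken for visual damage.
2. Start the fast in fresh, food-free medium, because tadpoles filter suspended leftovers.
3. Omit the test morning's feed and keep the dishes free of food. The practice of feeding before and during avoidance training does not apply here.
4. Feed immediately after scoring to keep the fast short.
5. Pilot this schedule in exposed and control animals, confirming that most swim and remain healthy, because the duration rests on experience alone.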